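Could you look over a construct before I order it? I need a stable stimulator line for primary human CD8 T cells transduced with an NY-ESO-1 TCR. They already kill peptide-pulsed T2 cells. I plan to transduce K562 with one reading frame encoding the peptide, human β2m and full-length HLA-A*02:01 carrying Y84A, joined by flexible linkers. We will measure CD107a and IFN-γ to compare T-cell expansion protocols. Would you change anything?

I would order it as drawn. The time to worry about Y84A is when HLA-A2 α1 and α2 are joined to mouse H-2Kb α3 and tethered to mouse β2m. That combination can go unrecognized by a good TCR. Your heavy chain and β2m are both entirely human, so you have a conventional single-chain trimer, in which Y84A is a standard way to make room for the peptide linker.

1. Order a matching construct with an irrelevant HLA-A2-binding peptide.
2. Transduce K562 with each, stain for HLA-A2 and sort for similar expression.
3. Run a small coculture at several effector-to-target ratios, with pulsed T2 cells as the positive control.
4. Include parental K562 and untransduced T cells, since residual NK cells can respond strongly to K562.
5. Choose a ratio below saturation, bank the stimulators and use that bank for every expansion protocol.

A response confined to the NY-ESO-1 line and the transduced T cells means you can begin the comparison. Because the peptide is supplied already attached, the assay will say nothing about natural processing.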